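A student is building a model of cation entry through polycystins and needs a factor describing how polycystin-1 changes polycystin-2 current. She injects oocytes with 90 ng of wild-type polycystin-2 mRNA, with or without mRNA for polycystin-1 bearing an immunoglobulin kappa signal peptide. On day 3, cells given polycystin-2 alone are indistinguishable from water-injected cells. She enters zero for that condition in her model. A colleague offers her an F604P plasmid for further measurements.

Question 1: Does the zero belong in her model?

It does not. At this dose, wild-type current can remain hidden during days 3–5 and become measurable by day 7. Her zero reflects the recording date and would wrongly make polycystin-1 appear essential for conduction.

Question 2: Could she obtain the factor from F604P?

She could not do so reliably. Besides having altered gating, this mutant responds differently to its partner. Her polycystin-1 construct should approximately double wild-type current, yet it lowers inward current through F604P. The model would predict inhibition where it should predict enhancement.

Question 3: How should she measure the factor?

She should repeat the injections and clamp all groups after seven days, in buffered 100 mM NaCl without added calcium. At a fixed voltage, the factor is (I_both − I_water)/(I_alone − I_water). Since only one laboratory's work supports this schedule, she should verify that the denominator is clearly nonzero and is suppressed by 1:1 co-injection of dominant-negative D643K. The factor describes overexpressing oocytes and may not hold in cilia.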